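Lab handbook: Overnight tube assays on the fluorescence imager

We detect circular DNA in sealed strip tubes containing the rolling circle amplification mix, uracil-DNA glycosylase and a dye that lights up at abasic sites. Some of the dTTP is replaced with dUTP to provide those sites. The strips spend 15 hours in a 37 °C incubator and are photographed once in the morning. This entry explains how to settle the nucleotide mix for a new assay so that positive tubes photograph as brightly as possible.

1. Compare mixes at the full 15 hours. High dUTP fractions lead for roughly 100 minutes, but those below about 2% tend to finish brighter, so a quick photograph selects the wrong mix.
2. Prepare tubes with dUTP/(dUTP + dTTP) at 0, 0.5, 1, 2, 10 and 100%. This spacing samples closely around 1%, the best first guess for overnight work.
3. Hold dUTP plus dTTP at 1 mM so that only the fraction varies. Use 1 mM of each other nucleotide, 50 µM dye and 20 U/mL glycosylase.
4. During setup, image at 1, 2, 4, 14 and 15 hours with one nonsaturating exposure. A single picture cannot show which tubes have stalled and which are still brightening.
5. Subtract the dUTP-free tube to remove background, and rank the final intensities.
6. If 0.5% wins, test lower fractions, since the peak may lie outside your series. Then replicate the best mix and its neighbors.
7. Repeat after changing the template, enzyme, dye or nucleotide concentration. The figures of 1% and 100 minutes rest on limited evidence and may shift.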